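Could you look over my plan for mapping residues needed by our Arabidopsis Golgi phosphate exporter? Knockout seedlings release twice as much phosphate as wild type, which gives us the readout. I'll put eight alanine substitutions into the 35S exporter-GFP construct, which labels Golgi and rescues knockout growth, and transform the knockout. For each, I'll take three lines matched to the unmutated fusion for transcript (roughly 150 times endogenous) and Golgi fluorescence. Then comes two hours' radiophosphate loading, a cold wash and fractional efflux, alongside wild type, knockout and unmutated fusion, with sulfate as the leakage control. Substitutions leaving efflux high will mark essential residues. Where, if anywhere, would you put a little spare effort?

Radiophosphate entering a root cell during those two hours joins the cytosolic pool, from which it can be metabolised, stored or exported. The cold wash removes what clings outside, and the efflux period counts what leaves. Expressing release as a fraction largely allows for unequal uptake, while sulfate should expose general leakiness.

But what does that ion meet in a cell carrying the unmutated fusion? There is an exporter transcribed at roughly 150 times its normal level. Depending on the direction of transport, excess protein could load phosphate into secretory compartments, or a small share could reach the plasma membrane and release it directly, even though the fluorescence looks like Golgi. A fully working fusion might therefore give high efflux.

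That matters because the screen assumes that activity brings efflux down. The knockout's increased release, despite its missing an exporter, already suggests that the readout reflects redistribution or compensation, which need not vary simply with dose. Too little and too much activity could both raise it.

Does growth rescue settle this? It shows that the fusion functions, but a seedling can grow well while releasing extra phosphate. Matching transcript and Golgi fluorescence guards against unstable or misdirected mutants, and three lines guard against insertion effects, yet all would share the same excessive dose. If the unmutated fusion releases as much as the knockout, harmless and disabling substitutions could both be scored as essential.

Your final assay includes the control that would reveal this, but only after months spent making and selecting 24 matched lines. The unmutated fusion is available now.

Put the spare effort into running that line, wild type and knockout through the planned efflux assay, sulfate included, before transforming anything. If the fusion brings release close to wild type and clearly below the knockout, go ahead with the eight substitutions. If release stays high, move to the native promoter and build the substitutions in a construct whose unmutated version restores low efflux.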